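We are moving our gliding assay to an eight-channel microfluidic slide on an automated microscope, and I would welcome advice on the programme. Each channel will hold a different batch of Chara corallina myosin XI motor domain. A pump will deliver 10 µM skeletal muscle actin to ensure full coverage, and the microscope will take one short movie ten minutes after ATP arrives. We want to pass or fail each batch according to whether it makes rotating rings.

Reduce the actin before you automate anything, or you risk rejecting good batches. This motor makes stable rings in about ten minutes at around 15 filaments/µm². At three to five times that coverage, streams increasingly take over, and the few rings need some 20 to 30 minutes. Your only movie could be finished before they appear.

Use dilute actin to find the myosin loading at which single-filament curvature plateaus in the new channels. Then have the pump deliver 2.4 µM actin with a known trace of labelled filaments and no methylcellulose. Let it bind without ATP, rinse with ATP-free buffer, and introduce ATP, using the same flow settings throughout.

A new channel geometry may change how much actin lands, so calculate the density as labelled count ÷ (imaged area × labelled fraction). Adjust the feed towards 15 filaments/µm².

Keep the ten-minute movie, and add another at twenty minutes to confirm that rings stay in place. Send any channel that is still full of streams for a repeat with less actin before failing its batch.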